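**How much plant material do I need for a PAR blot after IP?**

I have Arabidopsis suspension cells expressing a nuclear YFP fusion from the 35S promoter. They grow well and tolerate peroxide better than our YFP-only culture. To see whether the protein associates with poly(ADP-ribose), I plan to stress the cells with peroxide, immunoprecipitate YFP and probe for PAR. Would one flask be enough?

The improved peroxide tolerance is what catches my eye. If the abundant fusion limits oxidative damage, these cells may make very little PAR, and even a good binder would look negative. Overexpressed CHD6 suppresses PAR in human cells despite PARG inhibition. Whether your plant protein does so is unknown.

Before scaling up, blot total PAR from both cultures with and without peroxide, using conditions that give clear induction in the YFP control. Comparable induction means your IP is reasonable.

If the fusion wipes out the response, use biotin-PAR immobilized on streptavidin-agarose to fish the protein from unstressed cell extract. Quench the loaded beads with free biotin, and include protease inhibitors plus PARP and PARG inhibitors checked against the plant enzymes. Start with 2 mg of extract per 5 µL of packed beads for two hours at 4°C, then wash, elute and blot for YFP beside the input.

Run biotin-only beads and YFP-only extract as negatives, and a tagged known binder as a positive. Specific capture demonstrates association, although proving direct contact takes purified protein.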